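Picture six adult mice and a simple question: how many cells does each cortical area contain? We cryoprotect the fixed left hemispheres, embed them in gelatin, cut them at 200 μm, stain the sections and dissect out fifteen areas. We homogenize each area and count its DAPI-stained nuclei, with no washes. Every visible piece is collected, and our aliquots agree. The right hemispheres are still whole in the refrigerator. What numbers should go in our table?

Count each right cortex whole, with matching boundaries and white matter treatment, and use it to calibrate the left. Sectioning and microdissection can leave your sum 25-30% low, even without washes or visible loss. For each mouse, divide the intact total by the regional sum, and multiply every area by that factor before averaging. Report raw counts and factors too. This assumes symmetric hemispheres and equal proportional loss. Without intact tissue, a similar workflow needs roughly 1.4, labeled as borrowed. The evidence for that value is thin, so allow at least 1.25-1.6.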